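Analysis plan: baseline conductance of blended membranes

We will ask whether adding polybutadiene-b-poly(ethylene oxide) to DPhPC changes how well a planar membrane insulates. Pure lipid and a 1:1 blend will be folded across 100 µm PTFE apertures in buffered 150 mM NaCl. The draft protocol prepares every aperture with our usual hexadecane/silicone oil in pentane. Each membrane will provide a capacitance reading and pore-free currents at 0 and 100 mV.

The primary comparison will instead use 4% v/v hexadecane in pentane for both groups, applied to silicone-free equipment and left for two minutes. Pure DPhPC seals with either pretreatment, but the blend is reported to leak when silicone oil is present. The draft protocol could therefore make an oil incompatibility look like poor insulation by the polymer.

After five to ten minutes of equilibration, we will exclude oil plugs by capacitance and calculate G = [I(V) − I(0)]/V from steady currents. We will report every remaining value and the fraction below 0.1 nS, a rule of thumb for a good seal. Each independently formed membrane counts as one replicate.

The incompatibility has been described only qualitatively, for one short copolymer, so there is no known correction to subtract. We will check it by forming several membranes of each composition with hexadecane/silicone oil in a separate chamber. If only the blend with silicone oil shows excess conductance, we will attribute that excess to the pairing. Conclusions about composition will rest on the hexadecane groups.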